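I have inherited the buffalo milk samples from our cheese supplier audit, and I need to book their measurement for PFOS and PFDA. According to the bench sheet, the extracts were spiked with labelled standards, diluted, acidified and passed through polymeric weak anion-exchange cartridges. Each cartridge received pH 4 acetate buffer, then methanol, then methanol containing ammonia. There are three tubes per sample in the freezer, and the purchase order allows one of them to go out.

A rushed decision to send the plain methanol would make contaminated milk look clean. I would worry about that wash if the sorbent were magnetite coated in primary-secondary amine, which can give up long-chain PFAS to organic solvent alone. This sheet, however, specifies weak anion-exchange cartridges. Their protonated amines keep hold of the acids while methanol removes neutral material, and ammonia then neutralises the amines and frees the analytes. The ordinary choice is therefore correct. I will send the ammoniated methanol in polypropylene tubes without PTFE liners, along with the usual blanks and spiked controls.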